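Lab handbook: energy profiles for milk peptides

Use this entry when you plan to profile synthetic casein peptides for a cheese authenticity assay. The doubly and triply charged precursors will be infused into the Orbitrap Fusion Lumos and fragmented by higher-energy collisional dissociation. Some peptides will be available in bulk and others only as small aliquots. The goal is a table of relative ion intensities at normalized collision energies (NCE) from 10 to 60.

Different energy settings do not always produce different spectra. On a Q Exactive HF, lipid mediators often give virtually constant ion proportions below about NCE 18. Should our peptides do likewise on the Lumos, which remains an open question, clustered low settings would waste material.

1. Sweep bulk peptides from 10 to 60 in unit increments, with about 16 scans each, because this exposes any plateau directly.

2. For small aliquots, record about 15 scans each at 10, 14, 18, 20 and 24. Test each charge state, since they need not behave alike.

3. Keep low settings if the first three differ beyond scatter, because they carry information. Search upward if all five agree. If change starts around 18 to 24, first try one plateau point and dense sampling above, such as 10, 18, 20, 22, 24, 27, 32 and 40 for an edge at 18. This saves material, though it may cost accuracy. Follow rising fragments toward 60.

4. Extract ions within 5 ppm and divide by each scan's summed intensity to offset spray fluctuations.

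5. Try the curve used for lipid mediators, I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)), with NCE E, scale s, shift δ, position μ and width σ. Its four parameters require more than four energies, counting a plateau once.

6. Run bounded least squares with σ and E+δ positive. Use a grid of starting values to avoid poor local solutions, and keep the lowest Akaike information criterion.

7. Plot residuals against energy, since either end can fit badly. Full lipid mediator sweeps on the HF generally fall well below 0.1. For a poor low end, try omitting plateau points and check for improvement above the edge.

A trainee might ask, "Do we actually know why those lipid spectra stop changing?" No, the cause is unknown. The HF might have a minimum applied energy, or those ions might just need more energy to break. Either way, wherever you see a plateau, tabulate its measured intensities and use the fit only above it.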